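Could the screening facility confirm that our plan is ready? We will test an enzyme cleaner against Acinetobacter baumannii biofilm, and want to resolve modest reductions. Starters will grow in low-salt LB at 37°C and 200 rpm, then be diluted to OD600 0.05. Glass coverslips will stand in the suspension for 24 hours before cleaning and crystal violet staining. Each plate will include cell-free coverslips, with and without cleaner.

Thanks for sending this. Dye binding to cleaner residue is the usual concern, but your cell-free coverslips cover that.

We would question the reliance on a cell count to define the inoculum. Equal numbers of living cells can behave differently, because earlier growth leaves them in states that persist. Mouse melanoma cells that have been crowded, for instance, form tumours poorly despite high viability, probably because they have matured and slowed down.

Your equivalent of that earlier culture is the starter at 200 rpm. Expect it to give lighter controls, against which a modest cleaning effect could be missed.

In A. baumannii, unshaken starters yield much more 24-hour biofilm on glass than shaken ones diluted to the same OD. Please grow yours standing for about 24 hours at 37°C, in a fixed vessel and volume, and mix only just before dilution. Before booking the screen, compare three independent starters of each kind, and check that the scatter is small beside the reduction you hope to detect.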